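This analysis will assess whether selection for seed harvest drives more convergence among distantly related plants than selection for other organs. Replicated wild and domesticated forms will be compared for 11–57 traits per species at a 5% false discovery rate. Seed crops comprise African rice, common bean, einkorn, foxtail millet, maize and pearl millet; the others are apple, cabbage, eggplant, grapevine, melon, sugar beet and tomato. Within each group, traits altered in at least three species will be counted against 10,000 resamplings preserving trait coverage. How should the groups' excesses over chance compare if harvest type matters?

If harvest type matters, the seed crops should show the larger excess over chance, but that result will not establish an effect of harvest type in this panel. Five of the six seed crops are grasses, whereas the other seven crops span six families. Grasses share a body plan and much of their developmental machinery, so they could undergo similar changes in tillering, inflorescence form and seed retention because they are related. Three grasses are enough to meet the counting threshold, and resampling that preserves trait coverage does not correct for ancestry. Relatedness therefore pushes the comparison in the same direction as the hypothesis.

We will repeat the analysis by family, comparing pairs of families on traits measured in both. The informative test is whether common bean shares more changes with the grasses than the non-seed crops do. Even a positive result would rest on one legume, so a larger seed-group excess will be reported as convergence mainly among cereals. A general claim will require unrelated seed crops such as sunflower, buckwheat and quinoa.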